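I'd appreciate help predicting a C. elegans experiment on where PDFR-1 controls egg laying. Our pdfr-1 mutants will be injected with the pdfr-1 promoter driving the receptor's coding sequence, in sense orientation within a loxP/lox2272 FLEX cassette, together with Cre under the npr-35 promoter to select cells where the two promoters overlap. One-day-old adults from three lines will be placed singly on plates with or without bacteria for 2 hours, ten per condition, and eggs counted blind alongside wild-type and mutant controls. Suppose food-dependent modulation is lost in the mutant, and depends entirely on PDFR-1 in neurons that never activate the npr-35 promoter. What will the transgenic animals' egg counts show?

The prediction turns on the cassette's starting orientation. Cre inverts a FLEX insert and then locks it in place by excision. A coding sequence that starts antisense is switched on, but this one starts in sense orientation, so it is expressed by default and switched off by Cre. The transgenics therefore differ from the mutants by having receptor throughout the pdfr-1 promoter's domain, except where npr-35-driven Cre has acted. The neurons that matter never activate that promoter, so they keep expressing PDFR-1.

Leak from inverted cassettes, or incomplete inversion of a multicopy array, could leave some receptor in the overlap cells. Neither changes this prediction, because those cells are assumed to be irrelevant and the required neurons already carry the active orientation.

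Transgenics also differ from wild type in receptor dosage and in mosaic inheritance of the array. These can make rescue partial or variable, but abolishing it would require inadequate expression in the relevant neurons of most animals in all three lines. That is unlikely if the promoter fragment covers those neurons.

The transgenic animals should therefore show restored food-dependent modulation, laying more eggs on bacteria than off them, approximately like wild type, while the mutants remain unmodulated. Reading this as evidence that PDFR-1 acts in the overlap cells would be wrong, since the rescue comes from outside them. Testing whether the overlap is sufficient requires the coding sequence to start in antisense orientation, with a no-Cre control for leak. Under the stated supposition, that construct would fail to rescue. The present construct, compared with its own no-Cre control, instead tests whether receptor in the overlap is dispensable, provided that inversion is efficient.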